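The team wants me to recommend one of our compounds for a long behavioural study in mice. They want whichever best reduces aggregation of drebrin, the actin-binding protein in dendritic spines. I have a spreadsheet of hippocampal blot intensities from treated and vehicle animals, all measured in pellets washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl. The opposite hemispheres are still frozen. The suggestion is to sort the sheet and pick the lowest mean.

I cannot choose from this sheet. Those washes leave actin behind, probably with normal drebrin attached. A compound that depleted this working pool could come first even if it increased aggregation. For now, I will report low values as possible loss of cytoskeleton-bound drebrin and say that aggregates could have moved either way.

The ranking needs a pellet with no detectable actin that still retains a known aggregate. I will establish that on practice tissue, washing harder if actin stays and more gently if the aggregate goes. Recovering the aggregate alone would not tell me enough.

Everything stays at 0–4 °C in 50 mM HEPES, pH 7.5, and I carry the pellet forward each time.

1. I lyse a 10% homogenate with 0.5% Triton X-100, centrifuge at 20,000 × g for 20 minutes, then resuspend and repeat.
2. I switch to 130,000 × g for 45 minutes for all remaining spins, starting with two washes in 1.6 M sucrose plus 0.5% Triton.
3. I digest for 16 hours with 40 units/mL DNase I in 1 M NaCl, 20 mM magnesium chloride and 30 mM calcium chloride, then spin and wash without DNase.
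4. I finish with two 0.5% sarkosyl washes and dissolve the pellet in 8 M urea with 1% SDS.

Each mouse gets total, mild and stringent lanes. I will rank compounds against vehicle on the stringent signal, or on the proportion of mice scored positive blind if bands are too faint to quantify. I will also ask whether positive mice have lower mild signals, including within treatments. With steady totals, that would be consistent with functional drebrin becoming aggregated, though not proof.

This kind of reversal rests on limited evidence from another protein, and stringent washing sacrifices some aggregates. My recommendation will therefore show both rankings and explain any disagreement.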